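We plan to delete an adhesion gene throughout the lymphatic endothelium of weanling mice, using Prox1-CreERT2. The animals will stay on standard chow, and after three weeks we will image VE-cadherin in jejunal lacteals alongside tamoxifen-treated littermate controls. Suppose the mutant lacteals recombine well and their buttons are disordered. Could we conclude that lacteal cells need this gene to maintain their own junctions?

The deletion reaches both the cells you are watching and the route they drain through. Whenever a structure and its outlet are altered together, trouble in the structure may have begun in either place.

Lacteals feed mesenteric collectors, which your driver also targets. If those fail, you could credit the gene with a job in the villus that it doesn't have. For your gene in the gut this is only a suspicion. In juvenile ear skin, however, severe collector disruption can disorder buttons in genetically intact capillaries within two weeks, without further insult, probably by hindering flow.

Your result would therefore show that the network needs the gene, but would not establish cell autonomy. Examine mesenteric collector junctions, include earlier harvests to see which segment changes first, and test tracer drainage. Then use a driver that a reporter shows to hit collectors and spare lacteals. Normal buttons would make the indirect route less likely, while disordered ones would show that local loss is unnecessary for the defect. To claim a local requirement, look for abnormal buttons after sparse or lacteal-restricted deletion with healthy collectors.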